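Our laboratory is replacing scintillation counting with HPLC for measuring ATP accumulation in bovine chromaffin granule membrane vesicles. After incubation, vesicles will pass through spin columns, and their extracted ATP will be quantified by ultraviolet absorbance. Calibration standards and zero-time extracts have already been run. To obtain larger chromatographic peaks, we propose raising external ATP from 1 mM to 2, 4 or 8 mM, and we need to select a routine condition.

ATP and chloride will be selected as a pair. Whatever the detector, higher ATP requires more chloride for maximal uptake, so retaining the old buffer could understate the benefit of raising it.

Each ATP level, including 1 mM, will be crossed with 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride, balanced with gluconate. Net uptake will be the gain in vesicular ATP minus the gain in a matched concanamycin sample. We will regress the best chloride concentration on ATP as a + b × [ATP], restrict predictions to the tested interval, and adopt the pair with the best signal relative to blank variability. Our provisional expectation for 4 to 8 mM ATP is 10 to 20 mM chloride.

Parallel oxonol V readings will check that, as expected, the potential declines too little to account for lost uptake beyond each optimum. Such losses will be corrected by reducing chloride.

All incubations will contain magnesium acetate, creatine phosphate and creatine kinase. Phosphate buffer, sulfate salts and phosphoenolpyruvate are excluded because each suppresses transport.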